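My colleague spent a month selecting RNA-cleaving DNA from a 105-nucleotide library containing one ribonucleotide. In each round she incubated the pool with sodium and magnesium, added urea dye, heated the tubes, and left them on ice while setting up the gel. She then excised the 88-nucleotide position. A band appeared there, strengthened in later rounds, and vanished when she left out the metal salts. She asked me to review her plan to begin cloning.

Calling this band activity could mean cloning strands that never cut. In salty urea, intact guanine-rich DNA can refold within minutes of cooling and run like product, which also explains enrichment and metal dependence. She should elute the band, heat it without salt and immediately rerun it beside markers. If it mostly returns to 105 nucleotides, she should restart from an early pool. Every round then needs excess EDTA, ethanol precipitation, a 70% ethanol wash, urea–EDTA buffer without added salt, five minutes at 90 °C, and immediate loading.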